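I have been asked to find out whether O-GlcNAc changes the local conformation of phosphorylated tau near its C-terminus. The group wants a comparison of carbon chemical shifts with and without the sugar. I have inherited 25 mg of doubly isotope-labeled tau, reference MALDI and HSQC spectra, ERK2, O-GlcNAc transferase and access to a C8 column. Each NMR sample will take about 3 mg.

Before I can interpret shifts, I need strong peaks from glycosylated molecules, and the transferase leaves many sites empty. That makes enrichment the deciding step. It would be convenient to phosphorylate everything and glycosylate half, but C8 no longer detectably sorts tau by sugar content once it carries phosphate. A roughly 1.4-fold boost in glycosylation is all I would get in return.

I will therefore reserve control protein and glycosylate about 15 mg for three days. After heating and spinning, I will slice the C8 peak finely and calculate each slice's sugar count as its mass gain over my labeled reference divided by 203 Da. Weak slices will be dried, desalted, dried again and put through another round.

Only then will the enriched pool and the control receive ERK2. Their phosphate totals should be similar, but sugar can lower phosphorylation nearby, which I could mistake for a direct conformational effect. I will check each site using HSQC intensities, as modified/(modified + unmodified), before attributing any shift to the sugar.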